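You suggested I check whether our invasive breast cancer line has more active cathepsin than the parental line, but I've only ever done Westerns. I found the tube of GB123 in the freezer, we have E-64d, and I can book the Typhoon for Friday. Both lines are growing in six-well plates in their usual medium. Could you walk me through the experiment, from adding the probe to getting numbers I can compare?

This is much like a Western without the transfer or antibodies. GB123 binds covalently to active cathepsins B, L and S, so you scan its Cy5 signal directly in the gel. Label by Thursday, with both lines about 70 to 80% confluent. For each line, use wells for probe alone, E-64d plus probe, and no probe, matching DMSO throughout.

Rinse the cells and add 1 ml of serum-free medium, since albumin picks up the probe. Give the inhibitor wells 25 µM E-64d and the others DMSO for an hour at 37°C. Then add GB123 to 1 µM in the probe wells and incubate for two hours, protected from light.

Wash three times with cold PBS and scrape into about 80 µl of cold RIPA buffer with protease inhibitors. Leave on ice for 15 minutes, spin at 14,000 g for 10 minutes and measure protein in the supernatant by BCA. Boil for five minutes in reducing sample buffer, after which you can freeze the samples.

On Friday, run 30 µg per lane with both lines on one 12 or 15% gel. Use only 1 µl of prestained ladder, a lane away from the samples, because it fluoresces. Run off the dye front to remove free probe, rinse in water and scan with the Cy5 settings (about 635 nm excitation, 670 nm emission) at 100 µm, adjusting the PMT until no sample band saturates. Stain with Coomassie only afterward, since it fluoresces too.

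In ImageJ, box the bands around 25 to 35 kDa that E-64d removes, subtract local background and divide by each lane's Coomassie signal. Leave out any band near 66 kDa that survives E-64d. It is probably leftover serum albumin, which GB123 labels without needing its reactive group, so it doesn't mean the inhibitor failed. Typhoon .gel files need linearizing first, with the Linearize GelData plugin. Report the invasive to parental ratio from three independent experiments.

If the bands are faint, try 2 µM probe. To exclude differences in uptake, label fresh lysates for an hour at pH 5.5 with 5 mM DTT and no protease inhibitors.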